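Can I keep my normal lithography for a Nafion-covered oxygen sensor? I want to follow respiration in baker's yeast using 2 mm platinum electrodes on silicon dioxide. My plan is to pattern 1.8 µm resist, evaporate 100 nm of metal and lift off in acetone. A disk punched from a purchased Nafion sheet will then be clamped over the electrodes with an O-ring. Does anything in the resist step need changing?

Your normal lithography is fine. Resist height deserves a second look when you spin Nafion dispersion into resist openings and lift it off to make pads. In that process, about 15–20 µm helps, going by practical experience rather than controlled evidence. Your Nafion is a punched sheet, added after the resist is gone. All you are lifting off is 100 nm of evaporated metal, which standard thin resist handles well. Keep the 1.8 µm layer, clean and inspect the electrodes as usual, and clamp on the membrane.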